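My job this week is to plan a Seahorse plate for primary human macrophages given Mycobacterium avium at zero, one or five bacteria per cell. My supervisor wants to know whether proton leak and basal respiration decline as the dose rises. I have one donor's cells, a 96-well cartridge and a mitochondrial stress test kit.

The natural first move is to load all three kit injections everywhere and subtract each well's last plateau. That could manufacture a dose response. At high mycobacterial loads, oxygen consumption can climb after FCCP and rotenone/antimycin A, even past its starting level. My top dose would lose the most in the subtraction, and its values could turn negative.

So I need six groups of eight wells, two groups per dose. All get oligomycin from port A and rotenone/antimycin A from port C. Port B holds FCCP for one group and only vehicle for its partner.

After normalizing, I will take the lowest port C reading in each vehicle well and average by dose. That gives three backgrounds, which I must keep separate because infection itself can raise them. Then basal = last baseline − background, and leak = oligomycin minimum − background.

Partner groups should track each other until port B, and any gap at the end will show which doses needed the correction. A real decline may well remain afterward.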